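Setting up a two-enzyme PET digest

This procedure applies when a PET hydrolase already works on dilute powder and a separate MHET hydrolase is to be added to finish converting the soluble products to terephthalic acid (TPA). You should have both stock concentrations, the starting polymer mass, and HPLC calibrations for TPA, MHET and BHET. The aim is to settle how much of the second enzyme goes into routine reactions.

1. Keep PET hydrolase constant and add MHET hydrolase at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Small additions need testing because even they can slow depolymerization.
2. Above all, measure at 12, 24, 36 and 48 hours, and longer if curves are still converging. Interference can begin at once, but relief of MHET inhibition comes late. A one-day reading may therefore decline with dose, while a two-day reading peaks at an intermediate dose.
3. Compute conversion as 192.2 g/mol × total moles of TPA, MHET and BHET ÷ starting grams of PET. Record TPA's share separately, since purity can rise while conversion drops.
4. Divide by the single-enzyme conversion at each time. Values under one reveal net interference.
5. Select the dose at the planned harvest time and confirm it in a fresh series, because an optimum belongs to its sampling time.

Laboratories have not all seen this behavior. Check it for each enzyme pair and solids loading, especially in thick slurries, where more MHET accumulates.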